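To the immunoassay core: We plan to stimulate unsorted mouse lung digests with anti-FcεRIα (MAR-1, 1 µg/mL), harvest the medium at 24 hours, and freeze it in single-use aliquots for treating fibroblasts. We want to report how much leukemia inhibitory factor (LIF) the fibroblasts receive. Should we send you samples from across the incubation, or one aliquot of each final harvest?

Repeated thawing is the usual concern, but your single-use aliquots take care of it.

You do have a stimulus followed by a long unobserved stretch, during which a response can come and go. In lung digests, LIF can exceed control levels at 3 hours but not at 24, so anyone measuring induction should collect at 3. That error, however, requires using a late sample to judge earlier events. Your fibroblasts receive the final harvest, so its concentration is exactly what you need.

Send one aliquot per harvest, including medium from isotype-treated cells, and report the values as the starting doses, adjusted for any dilution. Keep MAR-1, since anti-CD200R3 (Ba13) at the same dose can, for unknown reasons, induce no detectable IL-4, oncostatin M or LIF. Laboratories differ on this, so confirm activation by checking that IL-4 exceeds isotype in those same aliquots.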